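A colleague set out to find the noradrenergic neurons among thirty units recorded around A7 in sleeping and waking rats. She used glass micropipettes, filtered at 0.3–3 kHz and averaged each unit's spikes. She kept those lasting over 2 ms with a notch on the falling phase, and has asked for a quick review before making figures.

Ordinary spikes lengthen in all phases together, whereas noradrenergic-type spikes have a disproportionately late trough and often no notch. Her duration rule therefore cannot separate them, and her notch rule may discard most candidates.

She should revisit all thirty units with the main peak upward, measuring from onset to the post-peak zero crossing (D2) and to the following trough (D3). Ordinary cells should give D3/D2 near 1.5, and those above about 1.7 become candidates for histological checking. The boundary lacks independent validation, so she should confirm that her own ratios show a gap.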